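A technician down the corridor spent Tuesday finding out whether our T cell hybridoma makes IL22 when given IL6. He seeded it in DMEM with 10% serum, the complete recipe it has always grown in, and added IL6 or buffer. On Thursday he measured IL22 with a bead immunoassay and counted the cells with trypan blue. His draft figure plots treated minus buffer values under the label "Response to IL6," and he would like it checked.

The calculation and label are appropriate. I would have questioned them if the cultures had been fed IL7, since a survival supplement that barely induces IL22 can still cooperate with IL6, and buffer wells would not reveal that. We would then wash it away and compare IL6 responses in its presence and absence, allowing for cell survival.

This hybridoma has only ever had DMEM and serum, so that concern does not arise. He should keep the buffer subtraction, show the viable counts alongside it, and run his normal independent repeats.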